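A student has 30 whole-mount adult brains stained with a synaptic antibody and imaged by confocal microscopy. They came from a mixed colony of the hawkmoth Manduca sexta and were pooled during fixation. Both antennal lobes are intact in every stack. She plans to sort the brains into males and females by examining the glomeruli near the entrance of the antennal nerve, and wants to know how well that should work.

Start with how a feature separates two groups. If its size is normally distributed with common standard deviation s, and the means differ by Δ, the separation is d = Δ/s. A midpoint cutoff gives accuracy Φ(d/2), where Φ is the standard normal cumulative distribution.

In Drosophila melanogaster, glomerular differences are modest enough to leave errors. There one should first inspect the protocerebral arch, ring and lateral junction, which separate the sexes much better.

These brains, however, are from Manduca. The male antenna devotes a huge population of sensory neurons to female pheromone. Their axons converge on the macroglomerular complex, whose main compartments dwarf ordinary glomeruli. Females have much smaller structures at that position. Thus Δ greatly exceeds individual variation, and Φ(d/2) approaches one. The overlap that limits glomerular sexing in flies is absent.

She should proceed as planned. In each stack, she should follow the antennal nerve into the lobe, score the brain as male if the large complex is present and female if it is absent, and confirm the call on the other side.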